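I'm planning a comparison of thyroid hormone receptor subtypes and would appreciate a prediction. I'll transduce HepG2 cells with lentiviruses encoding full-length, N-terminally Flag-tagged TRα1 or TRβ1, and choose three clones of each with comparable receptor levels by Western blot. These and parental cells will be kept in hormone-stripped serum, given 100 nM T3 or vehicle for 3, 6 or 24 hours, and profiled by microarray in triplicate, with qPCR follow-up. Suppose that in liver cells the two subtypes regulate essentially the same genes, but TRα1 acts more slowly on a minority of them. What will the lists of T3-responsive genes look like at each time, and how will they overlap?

The array measures accumulated RNA, and a gene joins a list when its T3-to-vehicle difference crosses a threshold. Membership therefore depends on transcription, RNA turnover and noise, as well as on the receptor.

One alternative source of signal is endogenous receptor, which could make the two lines look alike even if the introduced proteins were inactive. It would have to produce responses approaching those of the transduced clones. HepG2 cells have little functional receptor and should respond weakly, and the parental arm measures this contribution directly. Unequal receptor activity could also mimic a delay, but the shared Flag tag permits fair matching, 100 nM T3 should saturate both subtypes, and three clones limit integration effects. A remaining dose difference would tend to affect targets broadly, whereas the proposed delay affects a minority.

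Thresholding matters more to the appearance of the lists. Even with no subtype difference, a gene induced 2.1-fold in one line and 1.9-fold in the other falls on opposite sides of a twofold cutoff. Such cases will be common among weak responders, but should occur in both directions and lie near the diagonal when fold changes are plotted against each other. A real delay gives a consistent early TRα1 deficit that later closes.

The expected result is short lists at 3 hours, longer ones at 6 hours and the longest at 24 hours, mostly induced genes early on, with more repressed and secondary targets later. Strong responders will largely be shared throughout. At 3 and 6 hours, TRβ1 should have a modest excess of apparently exclusive genes, most of which join the TRα1 list by 24 hours. Overlap will then be substantial but incomplete, with the exclusive genes mostly borderline or still catching up. A subtype-by-treatment-by-time comparison and qPCR time courses should show a common repertoire with a delayed subset.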